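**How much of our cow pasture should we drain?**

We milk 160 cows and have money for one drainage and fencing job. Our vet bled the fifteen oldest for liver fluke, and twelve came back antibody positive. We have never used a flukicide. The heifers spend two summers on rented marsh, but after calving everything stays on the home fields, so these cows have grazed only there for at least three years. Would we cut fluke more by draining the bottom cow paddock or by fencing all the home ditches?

**Best answer**

Hold off on both, because you could get those results with no transmission at home. Untreated cattle lose most of their flukes within two years, but a few survivors can keep antibodies going. Many cows, even most of an old group, can apparently stay positive for years from their heifer grazing. The familiar six months for antibodies to fade applies after effective treatment.

Find the source before spending:

1. Write down where each age group has grazed, including dry periods, and confirm that none was dosed.
2. Before turnout, bleed heifers entering their second summer, first-lactation cows and the oldest cows. Ask for numbers: S/P% = 100 × corrected sample optical density / corrected positive control optical density.
3. Get coproantigen tests or egg counts on the cows. Positives show live flukes, though not when they arrived.
4. Plot the values against age. Low to moderate antibodies falling with age, with few or no eggs, suggest leftovers from the marsh. Consistently high antibodies in old cows, strong coproantigen results and several shedders suggest reinfection. No validated S/P% divides the two.
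5. Follow seronegative cows through a season at home. Bleed them at housing and test dung in winter or spring, since antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. New positives implicate the milking paddocks only if dry-cow fields and other exposures are excluded.

If only heifers are catching fluke, put the money into their grazing and treatment. If cows are catching it too, extend control to them, and work on the home fields becomes worth pricing. Either way, watch the trend in bulk milk antibodies.

The evidence for long persistence is limited and inferred from grazing histories, so step 5 is your own check. Repeat it after an unusually wet year, and take little comfort from finding no snails.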